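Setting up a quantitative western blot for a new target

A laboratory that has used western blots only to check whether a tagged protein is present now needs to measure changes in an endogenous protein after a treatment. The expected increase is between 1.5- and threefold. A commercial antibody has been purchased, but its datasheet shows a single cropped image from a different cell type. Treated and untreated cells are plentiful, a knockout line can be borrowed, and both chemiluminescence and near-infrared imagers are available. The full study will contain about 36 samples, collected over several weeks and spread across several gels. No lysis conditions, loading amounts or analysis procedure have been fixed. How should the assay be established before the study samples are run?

Establish that the band is your protein and that its signal is proportional to loading, then fix the protocol. I would use near-infrared detection with total protein normalization, keeping digital chemiluminescence for a target too faint to measure that way.

Start with RIPA plus protease inhibitors, sonicate, and measure protein by BCA. Check the pellet once, switching to SDS lysis if much target remains. Run untreated, treated and knockout lysates on an uncropped blot, trying antibody at 1:500, 1:1,000 and 1:2,000. If the candidate band persists in the knockout, change antibody. If several bands disappear, measure and report each separately, since the strongest band or the sum can hide a rise in another. This doesn't happen with every target, so check which bands respond in a pilot and confirm in independent samples before choosing your readout.

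Next, run twofold dilutions of both conditions from about 40 to 2.5 µg. Choose a load where target and total protein signals are proportional, with room for a threefold rise. Test 1:0, 1:1 and 0:1 mixtures of treated and untreated lysate, which should fall on a line. Repeat on three days, aiming for a CV below about 15%.

Freeze single-use aliquots of a pooled reference at −80°C and run it twice on every gel. Store study samples likewise, balance treatments and collection dates across gels, and reserve one antibody lot.

Fix background subtraction and exclusion rules beforehand. Divide each band by its lane's total protein, then by the gel's normalized reference, and analyze log values with collection batch as a block, counting independent cultures as replicates.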